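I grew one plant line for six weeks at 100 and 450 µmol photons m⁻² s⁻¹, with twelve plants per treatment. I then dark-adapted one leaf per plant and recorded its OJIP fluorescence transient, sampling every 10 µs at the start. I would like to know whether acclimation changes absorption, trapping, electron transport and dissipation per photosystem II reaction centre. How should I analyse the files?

The usual JIP-test takes trapping from the initial slope, which assumes that photosystems work independently. In leaves, closed centres pass excitation to open neighbours, flattening the rise and lowering all four calculated fluxes. Growth light can alter this connectivity enough to create or reverse a treatment difference.

Calculate the standard fluxes with the 50 µs reading as the origin. Then estimate each trace's curvature C from its readings at 50, 100 and 300 µs, at 2 ms (FJ) and at the maximum (Fm):

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Inspect traces with negative or extreme C. Multiply all four fluxes by their own trace's 1 + C, then test and report both versions. Any difference that vanishes or reverses depends on the connectivity model. That model is still debated, so check which version agrees with chlorophyll content and CO₂ gain per absorbed photon.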